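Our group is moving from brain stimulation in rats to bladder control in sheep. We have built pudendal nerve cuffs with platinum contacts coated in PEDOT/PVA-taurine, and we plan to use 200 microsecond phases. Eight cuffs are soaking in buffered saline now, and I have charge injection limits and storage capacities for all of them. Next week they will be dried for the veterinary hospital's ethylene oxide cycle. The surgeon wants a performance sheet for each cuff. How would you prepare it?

Fill in the sheets from pulse tests made after the cuffs have been sterilised, aerated and fully rehydrated. This coating is likely to come back with a lower injection limit despite the cool cycle, so today's figures could promise the surgeon too much. Storage capacity may initially look normal and cannot settle the question.

1. Make sure today's readings followed a 24-hour soak and used 200 microsecond phases.
2. Reserve a couple of spare cuffs for drying and rehydration alone, and send the others through the whole process.
3. Retest both groups in the original saline setup with charge-balanced biphasic pulses. Subtract the initial resistive step from the final cathodic voltage, and find the current at which the remainder is −0.6 V against Ag/AgCl.
4. Calculate the limit as that current times 200 microseconds, divided by geometric contact area. Put the sterilised values on the sheets.

The expected decline rests on little evidence, and its size in cuffs is uncertain. Each cuff's after-to-before ratio will show it, and the spares will show what drying contributes. Confirm polarisation on the nerve, because saline cannot establish a safe limit there.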